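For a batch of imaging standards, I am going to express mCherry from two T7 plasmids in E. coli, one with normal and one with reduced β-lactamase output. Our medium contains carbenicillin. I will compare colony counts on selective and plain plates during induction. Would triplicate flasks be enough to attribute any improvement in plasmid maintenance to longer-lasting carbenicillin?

Replicating the antibiotic cultures is the customary approach, but it can only confirm an improvement, leaving its cause untested. With GFP and ampicillin, reduced β-lactamase improves retention about equally whether or not the broth contains drug. For mCherry and carbenicillin, the answer is not established.

Induce both plasmids with and without carbenicillin. Using plates that kill empty cells and fully recover carriers, calculate the selective-to-plain colony ratio, then take reduced minus normal for each medium. Credit selection with a share if that gap contracts without carbenicillin. If it stays similar, drop the attribution.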